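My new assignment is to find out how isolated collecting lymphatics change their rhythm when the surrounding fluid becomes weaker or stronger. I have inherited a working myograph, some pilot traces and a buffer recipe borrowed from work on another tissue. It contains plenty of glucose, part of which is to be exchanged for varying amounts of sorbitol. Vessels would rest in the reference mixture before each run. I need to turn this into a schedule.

Both ingredients being traded here can affect the rhythm. Sorbitol can roughly halve frequency in rat diaphragm lymphatics at 33 mM with osmolarity unchanged, while 23 mM glucose suppresses mouse popliteal vessels. Baseline correction will not rescue a series in which the dose of an active solute varies.

I will first compare our glucose level with about 5 mM and settle on one that leaves frequency intact. Then I will make one base and add mannitol, using target minus measured base osmolarity as the approximate dose in mM and checking by osmometer.

The evidence favoring mannitol over sorbitol comes only from rat diaphragm, where it holds for about 20 minutes with 16.5 mM glucose. To find my own limit, I will see how long mannitol controls track glucose-only vessels at matched osmolarity, with non-suppressive glucose in both.

Resting vessels in mannitol could spend that whole allowance, so they will rest in glucose-only buffer. Five baseline minutes in mannitol and one challenge must fit inside the limit. I will score each minute against time-matched controls.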